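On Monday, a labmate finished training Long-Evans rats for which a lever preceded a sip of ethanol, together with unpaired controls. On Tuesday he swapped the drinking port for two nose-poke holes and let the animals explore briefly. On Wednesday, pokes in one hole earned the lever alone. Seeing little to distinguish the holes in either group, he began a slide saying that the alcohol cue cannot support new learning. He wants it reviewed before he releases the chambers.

That slide could mistake a delayed effect for none. With ethanol, preference may occur only in some later sessions, and only in sign-trackers, which engaged the lever during training. Tuesday's habituation guarantees nothing, and masking by exploration remains unproven.

He should test daily through Saturday without ethanol. Using all four sessions, he should compare active-minus-inactive scores between paired and unpaired rats, and between sign-trackers and other paired rats, with prespecified, corrected comparisons. This also checks whether one laboratory's delay applies here, as food cues elsewhere commonly need just one session.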